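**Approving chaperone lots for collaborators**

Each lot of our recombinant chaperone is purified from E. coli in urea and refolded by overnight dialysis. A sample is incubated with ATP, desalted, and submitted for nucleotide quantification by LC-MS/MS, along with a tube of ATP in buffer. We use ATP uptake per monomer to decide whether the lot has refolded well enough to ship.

1. Reserve protein from every lot and give it no ATP. Host ATP and ADP can outlast urea and dialysis, and the protein-free tube cannot detect them.
2. Process and extract this portion like the test sample, alongside plain buffer, so that losses are comparable.
3. Subtract the buffer reading and divide by recovered monomer to obtain each nucleotide's baseline. Measure it every time, because too little evidence exists for a standard correction.
4. Deduct that baseline from the blank-corrected test occupancy before approving shipment. Otherwise, leftover nucleotide could pass a marginal lot.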